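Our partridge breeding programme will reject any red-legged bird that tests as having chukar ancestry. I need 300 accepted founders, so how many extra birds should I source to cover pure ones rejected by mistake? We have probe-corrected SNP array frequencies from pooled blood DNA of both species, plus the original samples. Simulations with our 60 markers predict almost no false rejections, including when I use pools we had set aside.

First genotype some pooled birds individually, and see how much lower panel Fst is against the same chukar baseline. Pools, including those set aside, may miss rare shared alleles and so understate false rejections.

Change frequencies of 0 and 1 to 0.025 and 0.975. In both species, swap each frequency f for the first Beta(kf, k(1 − f)) draw that narrows the gap between them. Use k = 200, or less if needed to remove at least the Fst difference you measured. Resimulate to get the rejection rate r, and budget for 300/(1 − r) pure birds. Treat that as a cautious estimate, since the adjustment lacks field validation.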